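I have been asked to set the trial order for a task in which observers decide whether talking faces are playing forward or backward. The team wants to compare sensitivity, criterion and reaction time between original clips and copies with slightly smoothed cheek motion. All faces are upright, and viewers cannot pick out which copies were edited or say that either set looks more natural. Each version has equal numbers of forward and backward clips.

I will shuffle all the conditions together as usual. Separate, counterbalanced blocks would be called for if the second factor were conspicuous and made faces look normal or abnormal, as inversion does. Then appearance could leak into the "forward" answer, and visible switches could cost time, producing criterion and speed differences. Here, viewers cannot spot the edit, so they have no evident category to link to a response and no noticeable switch to distract them. A fresh random order for each observer will also spread practice and fatigue across both versions.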